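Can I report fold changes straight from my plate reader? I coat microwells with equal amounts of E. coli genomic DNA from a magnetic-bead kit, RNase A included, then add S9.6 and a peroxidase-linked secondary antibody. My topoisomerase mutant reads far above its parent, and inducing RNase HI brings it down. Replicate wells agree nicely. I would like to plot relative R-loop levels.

Best answer: Those absorbances currently measure "S9.6-reactive material." In a well, just as on a membrane, the antibody binds double-stranded RNA with only about five- to sixfold lower affinity than hybrids. RNase A can leave plenty of it. Your induction result doesn't settle things, because this contaminant can also be highest in the mutant and recede when RNase HI goes up.

Before coating, treat all your preps with RNase III, using roughly 2 units per 300 ng in its buffer for three hours at 37°C. Run a twin of each reaction that also contains RNase H. Clean up both identically with phenol/chloroform and ethanol, then coat equal amounts on one plate.

Staying within the assay's linear range, plot this for each strain:

A(RNase III) − A(RNase III + RNase H).

The twin should approach your blank wells. Otherwise, try more enzyme, and never score the leftover as hybrid. Skip fold changes if the parent's difference is near zero. I can't predict how much RNA your beads carry over, but mock-digested wells will show you.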